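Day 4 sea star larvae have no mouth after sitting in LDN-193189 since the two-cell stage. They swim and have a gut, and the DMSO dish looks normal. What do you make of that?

My best bet is that the drug has disrupted dorsoventral patterning, so the ectoderm never made a proper mouth site for the gut to fuse with. Swimming and gut formation don't need that axis. I wouldn't yet conclude that BMP makes the mouth, because there are three plausible explanations.

1. LDN may also be inhibiting Nodal. The mouth is a ventral, Nodal-dependent structure, and LDN loses selectivity as you approach micromolar concentrations. Ventral markers such as nodal and ectodermal foxa would be reduced or absent, and a lower dose should restore them.

2. BMP loss itself may have radialized the larvae. Here ventral markers would spread around the embryo, and the gut may stay straight instead of bending to one side. This becomes the favourite if your dose was low. Starting treatment after the axis is set should spare the mouth.

3. Four days of exposure may have delayed development. These larvae would look like younger controls, with distinct sides and a gut bending towards an oral dimple. A shorter exposure should help.

Today, look at some from the side and fix some with controls for those markers. Wash the rest into clean seawater and follow them for two days. Offer algae for half an hour and look for red chlorophyll fluorescence in the stomach, since a small mouth is easy to miss.

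Next time, try 0.1, 0.25, 0.5 and 1 µM with matched DMSO, and take the lowest dose that removes phospho-Smad1/5/8 staining in early gastrulae while preserving ventral markers. Include SB431542 at about 5 µM to show what Nodal loss looks like. Then compare treatment from two cells to early gastrula with treatment from late gastrula onward, which separates axis formation from mouth opening. If no dose is selective, try DMH1 or a BMP2/4 morpholino. Getting the same defect with either would make a real BMP requirement much more convincing.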